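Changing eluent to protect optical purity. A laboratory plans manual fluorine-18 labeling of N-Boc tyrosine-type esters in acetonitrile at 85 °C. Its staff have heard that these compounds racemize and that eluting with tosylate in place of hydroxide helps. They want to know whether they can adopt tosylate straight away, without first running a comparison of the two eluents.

For a Boc tert-butyl ester, yes. Tosylate reduces the loss of enantiomeric excess (ee) from about 20 points to about 10.

Rinse a 46 mg carbonate QMA cartridge with 2 mL of water, trap the fluoride, and wash with 0.5 mL of anhydrous methanol. Elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol. Dry under argon and reduced pressure at 60 °C for 5 minutes, then heat with 5 mg of precursor in 0.5 mL of anhydrous acetonitrile at 85 °C for 5 minutes.

Because some loss remains, still measure precursor and product by chiral HPLC verified with a racemate, using ee = 100 × (S − R)/(S + R).

For a Boc methyl ester, no. Either eluent gives nearly racemic product, and tosylate makes yields poorer and more erratic. Try an N-trityl analog and check its ee.

Where the precursor is open to choice, an N-trityl tert-butyl ester is the best bet, though its advantage may not come solely from the protecting groups. Otherwise, move the Boc tert-butyl ester to tosylate now.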